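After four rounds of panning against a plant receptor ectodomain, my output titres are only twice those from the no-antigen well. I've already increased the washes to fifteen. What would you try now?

I'd stop adding washes and run a polyclonal phage ELISA on the starting library and all four rounds, against antigen, blocker alone and an unrelated protein with the same tag. Screen 94 clones from rounds three and four alongside, since a twofold ratio can hide good binders. If some are specific, sequence them and move on.

If nothing binds, my first suspect is the antigen, because ectodomains can coat poorly or unfold on plastic. Check coating with an anti-tag antibody, and folding by ligand binding or gel filtration. Then restart with biotinylated antigen in solution at 100, 50 and 20 nM, alternating streptavidin and neutravidin capture. Use only five washes in round one, when rare binders are easily lost.

If everything lights up, sticky phage have taken over. Return to the round one output, deplete on a blocked empty surface for an hour, and alternate BSA and casein. If only the tagged proteins light up, add the control protein as a soluble competitor, ideally made in the same host to remove glycan binders too.

Also colony PCR twenty clones. If fewer than about half have full-length inserts, deletion clones are outgrowing the rest, so go back to an earlier round and amplify on plates with 2% glucose at 30°C. Should a fresh selection fail too, change the antigen construct or expression host.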